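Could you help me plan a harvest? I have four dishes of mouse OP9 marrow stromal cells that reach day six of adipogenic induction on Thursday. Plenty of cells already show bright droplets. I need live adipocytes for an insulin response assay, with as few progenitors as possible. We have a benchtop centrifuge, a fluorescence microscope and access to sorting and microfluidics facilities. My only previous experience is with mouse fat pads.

Plan on recovering your adipocytes from the pellet. Day-six OP9 may form no floating layer, and the pellet holds every stage, roughly 7–40 µm across, including many cells above 35 µm. Skimming as you would for fat pads could cost you the harvest.

1. Detach and mix the cells, then reserve an unspun aliquot.
2. Centrifuge gently and keep everything. Inspect the pellet, supernatant and surface for nucleated, lipid-rich cells. Some other cultures yield floating adipocytes, and nobody knows why they differ.
3. Compare counts and diameters in the pellet and aliquot, especially above 30 µm, because the evidence for pelleting is only qualitative. If large cells are missing, search the upper fractions and look for free lipid from rupture.
4. Harvest and wash any floating layer. Otherwise, separate by size on a deterministic lateral displacement micropillar array. Conventional sorting can lose about half the large cells even at 10 psi.
5. Start with 42 µm gaps and a one-fifteenth row shift, for a cutoff near 19 µm, and calibrate with your cells. Stir and filter the input, then spin gently to undo the roughly fortyfold dilution.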